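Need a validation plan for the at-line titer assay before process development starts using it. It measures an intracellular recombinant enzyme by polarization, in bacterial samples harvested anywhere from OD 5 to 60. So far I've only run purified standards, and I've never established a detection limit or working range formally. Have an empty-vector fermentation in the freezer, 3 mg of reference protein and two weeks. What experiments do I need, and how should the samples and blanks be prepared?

Validate in empty-vector lysate, since matrix is your main risk. Dilute all samples to one OD, lyse identically with Benzonase and 5 mM MgCl2, and clarify. DNA and RNA survive spinning and may raise polarization, so check that longer digestion doesn't lower your zero before setting limits. Subtract matched tracer-free blanks from both polarization channels, and use digested empty-vector lysate plus tracer as zero.

In week one, compare spike recovery at OD 0.5, 1, 2 and 5, choosing the densest giving 80 to 120%. Run ten-point standards there, using single-use aliquots. Measure 20 independent zeros and 20 low spikes. Your detection limit is the zero mean plus 1.645 times each SD, summed.

In week two, run five levels in triplicate across six runs, varying day and operator. The working range is where bias and CV stay within 20%. Finally, test real early and late harvests for dilution linearity, hold time, lysis completeness and agreement with an activity assay.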